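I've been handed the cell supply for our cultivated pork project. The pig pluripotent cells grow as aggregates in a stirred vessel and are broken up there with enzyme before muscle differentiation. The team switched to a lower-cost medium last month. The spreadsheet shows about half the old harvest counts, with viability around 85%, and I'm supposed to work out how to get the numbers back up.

Did those cells never grow, or did we destroy them at harvest? Viability can't tell me, since it omits cells that have disintegrated.

I'll take a well-suspended sample before harvesting and digest it gently in a tube, matching enzyme time. Its count, corrected to culture density and multiplied by the remaining volume, gives the cells available. I'll divide harvested cells by that, for both media.

If only the new medium recovers poorly, digestion time alone can't explain it, and I'll suspect shear. That's only a hypothesis, especially in pig cells, so I'd check whether slower stirring helps.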